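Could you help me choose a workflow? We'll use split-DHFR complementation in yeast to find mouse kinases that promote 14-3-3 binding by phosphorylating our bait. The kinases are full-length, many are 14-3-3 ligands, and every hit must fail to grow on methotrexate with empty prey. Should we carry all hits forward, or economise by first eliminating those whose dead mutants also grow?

The usual fear is that a kinase confers methotrexate resistance by itself, but your empty-prey requirement excludes those.

What concerns me is judging a mechanism by whether its end product disappears. Where two mechanisms make the same product, either can cover for the other. Plasmin clips annexin A2 on cultured endothelial cells, yet blocking it may barely alter the blot, because a second protease makes a similar fragment.

Your kinase might unite the DHFR halves both by modifying the bait and by tethering it to the prey. Tethering probably explains some dead-mutant growth in ordinary two-hybrid work. It is only a suspicion for your reporter, but the cheaper workflow could eliminate the very enzymes you want.

Carry them all forward. Survival with a dead mutant cannot show that phosphorylation contributes nothing, so list those hits as undetermined. The deciding comparison belongs in mammalian cells, with bait plus active kinase, dead kinase or empty vector. Confirm similar expression, then quantify phosphate staining per amount of immunoprecipitated bait, and binding to immobilized 14-3-3 per amount of input. A hit qualifies when its active form reproducibly raises both above the two controls.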